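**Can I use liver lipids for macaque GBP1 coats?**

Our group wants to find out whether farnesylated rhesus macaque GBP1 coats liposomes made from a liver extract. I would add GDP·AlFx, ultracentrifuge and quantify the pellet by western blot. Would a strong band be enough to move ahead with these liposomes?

No, because free polymers could produce that band. Human GBP1 coats brain polar lipid but mostly forms pelletable polymers beside Folch fraction I, though labs' results vary. Your combination needs its own comparison.

Activate the protein with liver liposomes, with brain polar lipid and without liposomes, then look for fringed vesicles by negative-stain electron microscopy. If neither lipid is coated, polymers in the liposome-free tube mean trying fresh lipids, while none means checking farnesylation and activation. If only brain polar lipid is coated, switch to it. If the liver vesicles are coated, go ahead with them.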